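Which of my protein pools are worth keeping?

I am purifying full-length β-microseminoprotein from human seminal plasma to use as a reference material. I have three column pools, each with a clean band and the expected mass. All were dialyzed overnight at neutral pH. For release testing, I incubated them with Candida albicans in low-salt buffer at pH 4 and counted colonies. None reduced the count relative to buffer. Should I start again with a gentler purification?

Best answer: Assay the pools with equimolar EDTA before changing your purification. This protein binds calcium, which blocks its antifungal action, so an intact preparation can show no killing even at pH 4. You cannot count on neutral dialysis or a calcium-free assay buffer to lift that inhibition.

1. Work out the molar protein concentration of each pool. Premix a portion with the same molarity of EDTA, for example to give 25 µM of each in the assay.
2. Set up replicates of buffer, EDTA alone, protein alone and the premix. All three pools can share the first two. Match volumes, and check that every mixture is at pH 4.
3. Include known active protein with EDTA, borrowing some if necessary, to verify your dose and timing. Base your pass mark on fresh, active full-length material, because fragments differ in potency.
4. Add about 10,000 cells per tube, hold at 37°C for four hours, and plate.
5. Compute percent killing = 100 × (1 − treated colonies / control colonies). The denominator is buffer for protein alone and EDTA alone for the premix. Otherwise you could credit the protein with the chelator's own effect.
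6. If killing appears, check the explanation. Add 0.5 mM calcium chloride to one premix tube and 0.5 mM magnesium chloride to another. Only the calcium should cancel it.
7. If a pool stays inactive, try two moles of EDTA per mole of protein, with a control at that EDTA concentration. Reject the pool only if it fails repeatedly in runs where the positive control kills and EDTA alone is harmless. Chelation cannot mend degraded protein.

Keep every pool that passes, and state on its release sheet whether it needed EDTA. Anyone whose experiment excludes chelators should go by the protein-alone result.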